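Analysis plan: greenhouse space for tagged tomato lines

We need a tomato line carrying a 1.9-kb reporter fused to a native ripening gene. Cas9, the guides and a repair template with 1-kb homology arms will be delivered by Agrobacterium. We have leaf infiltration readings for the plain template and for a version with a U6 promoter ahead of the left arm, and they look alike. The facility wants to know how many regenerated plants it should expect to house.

Most people would drop U6 and budget for the plain donor. That risks a season without a knock-in, because a promoter that does nothing at the left end can give a severalfold gain from the right. We will settle placement before booking space.

1. Add a matched donor with U6 outside the right arm, reading backward through the insert. In all three donors, guide sites must flank the whole module to release it from the T-DNA.
2. Infiltrate all three with identical Cas9 and guides, using an intron-containing, in-frame reporter, in at least three independent experiments.
3. After two days, divide each activity by that of the plain donor, and advance the best design. Evidence for the right end is limited, so our own readings will decide.
4. Regenerate ln(0.05)/ln(1−p) plants for a 95% chance of at least one event at stable frequency p.

Leaf ratios rank donors but do not supply p. Assuming 3% for an improved donor, we will provisionally request space for about 100 plants. Candidates will need both junctions sequenced from outside the arms, followed by checks of insert length and inheritance.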